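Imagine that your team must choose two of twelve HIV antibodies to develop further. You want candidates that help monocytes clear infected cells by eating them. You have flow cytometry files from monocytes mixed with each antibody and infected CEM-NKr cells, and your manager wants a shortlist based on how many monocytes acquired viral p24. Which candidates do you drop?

Drop none yet. Those targets are probably too big for a monocyte to swallow, so active antibodies can sit at background and your ranking may reflect noise. Repeat the screen with the smaller primary CD4+ T cell, for which 10–40% infection is enough. Allow three hours with three monocytes per antibody-coated target. Score each candidate as its percentage of p24-positive monocytes minus the percentage with an irrelevant antibody of that isotype. Findings vary among laboratories, so put both targets on your plate and see whether the line supports uptake before letting it eliminate anything.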